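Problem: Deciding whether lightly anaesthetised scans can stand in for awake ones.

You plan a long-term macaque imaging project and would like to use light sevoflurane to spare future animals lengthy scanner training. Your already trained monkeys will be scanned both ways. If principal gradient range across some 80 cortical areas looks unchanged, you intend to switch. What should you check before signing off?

Each range value is produced by discarding weaker connections, scoring the similarity between regions with a kernel, and embedding the resulting graph. Those steps affect the verdict on this very regimen. In macaque data at this scale, light sevoflurane significantly narrows the range with a cosine kernel, yet goes undetected with the default normalized angle kernel. Retaining more connections does not uncover it, and neither does changing alpha, so several reassuring reruns can leave the decisive one undone.

Action: Declare your main analysis first. With alpha at 0.5, make sure cosine at 10% density is run beside the default 10% analysis. Complete the set with normalized angle at 50% and 90%.

If the runs disagree: For each, divide the awake-to-sevoflurane change by the scan-to-scan standard deviation within monkeys. Review movement and graph connectedness. Consistently stronger effects of the same sign in clean, well-connected scans justify specifying that setting for future data. Failing that, retain your main analysis and state that the answer varies with processing.

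Decision: Document all four runs, and withhold the description "unchanged from awake" if any shows narrowing.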